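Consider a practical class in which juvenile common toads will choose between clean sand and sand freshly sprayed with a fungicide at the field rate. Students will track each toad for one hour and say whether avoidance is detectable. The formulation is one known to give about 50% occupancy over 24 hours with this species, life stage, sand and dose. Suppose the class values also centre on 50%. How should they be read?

An even split in the first hour can mislead when a product's longer-term effect is unknown, because toads spend about half of that hour even on formulations they avoid over a day. Such products call for 24 hours of recording, unless a pilot supports less.

Here the full-day answer is already available for identical conditions, and it agrees with the hour. Some formulations simply show no avoidance in either window. Students should compare the individual percentages with 50% by Wilcoxon signed-rank test and, if it finds no difference, report that no avoidance was detected. The class needs no longer recording.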